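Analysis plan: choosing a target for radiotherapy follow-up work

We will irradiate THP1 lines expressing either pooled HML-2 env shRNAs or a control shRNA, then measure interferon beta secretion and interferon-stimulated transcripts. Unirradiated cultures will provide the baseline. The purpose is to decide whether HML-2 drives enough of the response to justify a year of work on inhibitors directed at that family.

The investment concerns a single family, yet it rests on pooled env hairpins in THP1 cells. One such pool, at least, weakens the interferon response to radiation in these cells while also lowering HERV9NC, HERVK3 and HERV4 RNA. Those retroviral families fall with or without irradiation, although the hairpins are predicted to be specific. Reduced env and reduced interferon together would therefore not identify our target.

**First analysis.** We will quantify five other expressed families, including distant ones, by RT-qPCR in three biological replicates, both irradiated and untreated. Primers must not amplify HML-2, and each sample will have a control lacking reverse transcriptase. We will define a meaningful drop beforehand and calculate knockdown-to-control ratios with confidence intervals.

**Interpretation.** Intervals excluding that drop will support specificity within the panel. Any falling family will trigger separate tests of each hairpin, and we will replace an offending hairpin if an equally potent one spares the panel. Continuing decreases will be reported as a knockdown of several families.

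**Decision.** We will fund the inhibitor work only if interferon falls in a knockdown that leaves the panel steady.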